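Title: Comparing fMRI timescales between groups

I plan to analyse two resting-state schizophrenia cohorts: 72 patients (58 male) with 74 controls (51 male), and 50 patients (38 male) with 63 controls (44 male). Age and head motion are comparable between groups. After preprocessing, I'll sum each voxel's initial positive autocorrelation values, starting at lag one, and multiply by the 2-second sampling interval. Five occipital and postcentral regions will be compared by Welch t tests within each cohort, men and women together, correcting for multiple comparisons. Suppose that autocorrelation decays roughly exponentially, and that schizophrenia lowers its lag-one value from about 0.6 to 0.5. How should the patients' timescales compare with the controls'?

Let's start with the sum. With exponential decay and a lag-one value r, we add r, r squared and so on, giving r/(1 − r). Multiplying by two seconds gives 3 seconds at 0.6 and 2 seconds at 0.5.

What else do our steps do? Pooling the sexes lets any sex effect leak into the comparison. Patients and controls are 81% and 69% male in the first cohort, and 76% and 70% in the second. To create or cancel a one-second gap, men and women would have to differ by roughly 8 and 16 seconds respectively, which is implausible for timescales of two or three seconds. Even a half-second sex difference would contribute only 0.03 to 0.06 seconds.

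Preprocessing can reshape autocorrelation, and stopping at the first negative value in a finite scan trims the tail. Both groups receive the same treatment and have comparable motion, so we might shift the values or narrow the gap a little, but would not reverse it.

We should therefore see shorter timescales in patients in both cohorts, about 2 seconds against 3, or a third lower. Corrected significance in each region will depend on the spread between people, and the pooled Welch tests are reasonable.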